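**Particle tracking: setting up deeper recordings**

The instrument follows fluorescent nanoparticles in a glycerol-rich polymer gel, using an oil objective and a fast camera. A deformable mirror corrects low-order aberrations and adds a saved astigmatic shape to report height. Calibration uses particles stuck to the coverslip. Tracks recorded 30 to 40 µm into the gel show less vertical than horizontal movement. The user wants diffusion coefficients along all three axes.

Increase the astigmatism for the recording depth, choosing the amplitude by simulation so that the curve of wx − wy against z matches the coverslip calibration.

**Procedure.** Model the point spread function using the numerical aperture, oil index, gel index and measured depth. Refocus, and remove only the modes that the mirror corrects. Add trial amplitudes, fit the resulting spots with the tracking software, and store the best match for each depth. Correct the mirror at the site, add the stored amplitude and record again.

**Likely cause.** Higher-order spherical aberration remains after correction and reduces ellipticity at depth. The saved shape then underreports vertical steps. Halving those steps would quarter the apparent vertical diffusion coefficient. Rescaling old tracks magnifies their noise as well, so it cannot restore precision.

**Verification.** Experience with this remedy comes mainly from fixed tissue, so test it in the gel. Step the stage with an immobilized particle at the working depth, and confirm that the reported z follows after allowing for focal shift. Only then interpret any remaining directional difference.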